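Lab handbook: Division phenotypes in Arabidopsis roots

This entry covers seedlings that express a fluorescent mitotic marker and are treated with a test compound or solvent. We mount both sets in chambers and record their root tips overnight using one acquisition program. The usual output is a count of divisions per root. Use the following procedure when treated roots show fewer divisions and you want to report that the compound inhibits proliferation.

1. Compare the growth of recorded solvent controls with normal cabinet growth. Poor growth points to imaging or handling stress. Continue even if they look healthy, because a compound can make an otherwise harmless exposure damaging.
2. Assign treated and solvent seedlings from every sowing to recorded and unrecorded sets. This is the essential step, since a common acquisition program cancels stress only when both sets are equally susceptible.
3. Match the marker line, medium and treatment time, so these cannot explain a difference.
4. Fix all four sets together and count mitotic figures after DNA staining. Measure root growth too, since arrested mitoses can inflate counts. Neither readout requires a movie.
5. Calculate solvent minus treated, with confidence intervals, for each recording condition. The unrecorded difference estimates what the compound does alone. Any excess in recorded roots estimates the part that depends on observation.
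6. If there is an excess, leave seedlings in stage chambers without laser exposure to distinguish light from mounting. Correct whichever is responsible and confirm that division recovers.

Skip the extra sets if unrecorded roots have already shown similar inhibition.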